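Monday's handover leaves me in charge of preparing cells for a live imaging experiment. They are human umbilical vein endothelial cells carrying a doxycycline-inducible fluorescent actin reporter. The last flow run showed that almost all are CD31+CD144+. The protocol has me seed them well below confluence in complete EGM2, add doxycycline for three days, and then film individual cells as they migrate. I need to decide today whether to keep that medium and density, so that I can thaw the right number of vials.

Three days of doxycycline and these two markers remind me of making endothelial progenitors from pluripotent cells with inducible ETV2. If that were my job, I would avoid sparse seeding and rich medium. I would start nearly confluent and induce in plain DMEM/F12, because insulin lowers purity during that conversion and Advanced DMEM/F12 can leave most cells unconverted. I would also budget for losing cells.

But these cells came from an umbilical vein and were endothelial before anyone added doxycycline. The drug only switches on a reporter. There are no pluripotent cells to convert, so the high marker fraction simply confirms their identity. Taking away serum and growth factors for three days would stress or kill them and alter the migration I want to film. Confluent wells would also prevent me from following isolated cells.

I will keep complete EGM2 and the stated density, and thaw the usual number of vials, allowing for normal growth. I will include a well without doxycycline to check background fluorescence, then confirm reporter brightness and cell spacing before filming.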